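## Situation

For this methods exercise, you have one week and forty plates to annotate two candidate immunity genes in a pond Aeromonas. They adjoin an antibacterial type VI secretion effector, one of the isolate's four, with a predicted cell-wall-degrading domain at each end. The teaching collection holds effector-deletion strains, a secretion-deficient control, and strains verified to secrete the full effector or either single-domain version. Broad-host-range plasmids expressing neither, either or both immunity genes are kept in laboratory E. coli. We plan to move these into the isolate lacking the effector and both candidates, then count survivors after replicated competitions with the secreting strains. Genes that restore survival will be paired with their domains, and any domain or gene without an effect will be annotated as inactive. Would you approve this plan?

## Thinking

A rescue experiment needs a recipient that dies, and nobody has shown that deleting these two candidates makes your isolate sensitive to either domain. Verified secretion tells you only that the proteins leave the donor.

Suppose the recipient stays resistant. Its wall could be chemically modified against one activity, its envelope repair could absorb the damage, or an immunity gene elsewhere could cover it. These are credible risks in an organism routinely injected by its siblings. An active domain would then kill nothing, its true immunity gene would rescue nothing, and you would label both inactive. Replication would only repeat the error. Immunity deletions often do sensitize bacteria, but I would not bet the annotation on that holding for both domains.

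Laboratory E. coli already carries your plasmids and is less likely to share those defenses, so it is an attractive recipient. However, it presumably lacks immunity to the other three effectors, which could kill it regardless of this one. Your isolate avoids that problem. Switching blindly is therefore no better, unless the secreting strains lack the other three, which you have not specified. Fortunately, both recipients can be tested overnight without waiting for any plasmid transfer.

I would spend about ten plates, using spotted dilutions, challenging the deletion isolate and empty-vector E. coli with the full-effector donor, each single-domain donor, the matching effector-deletion donor and the secretion-deficient control. Start the transfers meanwhile. For each domain, look for killing beyond that caused by the effector-deletion donor. Then use the remaining plates for replicated comparisons of the four plasmids in whichever host reveals that domain's toxicity.

I cannot predict whether the isolate will prove resistant, but I am sure the present design cannot distinguish resistance from inactivity. So I would not approve it as written. Establish a sensitive recipient first, pair genes with domains where you see rescue, and record anything without an effect as unresolved in the hosts tested.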